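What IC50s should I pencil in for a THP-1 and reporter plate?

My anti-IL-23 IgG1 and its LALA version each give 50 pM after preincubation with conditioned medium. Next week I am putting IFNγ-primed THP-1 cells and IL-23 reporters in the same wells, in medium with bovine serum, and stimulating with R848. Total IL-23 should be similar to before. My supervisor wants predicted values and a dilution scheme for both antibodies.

Pencil in 50 pM for the wild type and 500 pM for LALA, allowing 250-1,000 pM for the latter.

It is tempting to leave LALA at 50 pM and assume that CD64 binding improves the wild type, but both guesses could be tenfold too low. Even at matching bulk levels, cytokine released continuously next to reporters seems harder to neutralize than premixed cytokine. Anchoring on CD64 just wins back the lost ground.

Use twelve threefold dilutions from 100 nM. Confirm CD64 after overnight priming with 10 ng/mL IFNγ, then plate 250,000 THP-1 cells and 20,000 reporters per well of a 96-well plate. Add antibody along with 8 µg/mL R848. Read when an antibody-free time course peaks, probably near 16 hours. Fit four-parameter curves with both plateaus, average log IC50s across runs, and report each shift from 50 pM alongside the ratio between formats.

The evidence is narrow and the explanation is inferred. You can test it by blocking CD64, which should push the wild type toward the LALA value.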